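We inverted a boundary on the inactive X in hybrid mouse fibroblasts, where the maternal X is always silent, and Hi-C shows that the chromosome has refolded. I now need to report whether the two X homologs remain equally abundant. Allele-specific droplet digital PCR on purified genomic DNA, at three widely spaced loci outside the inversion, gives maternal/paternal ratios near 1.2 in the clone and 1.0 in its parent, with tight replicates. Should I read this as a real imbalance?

Yes. An excess of this size would be suspect if it came from Hi-C read totals, where intrachromosomal pairs can inflate the inactive X, sometimes more in an edited clone than in its parent. You would then recount using only interchromosomal pairs. Your ratios come from digital PCR on purified DNA, so contact recovery plays no part. Divide clone by parent as usual and report about 1.2. That is compatible with an extra inactive X in roughly a fifth of cells, which you can check by counting with X-paint FISH.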